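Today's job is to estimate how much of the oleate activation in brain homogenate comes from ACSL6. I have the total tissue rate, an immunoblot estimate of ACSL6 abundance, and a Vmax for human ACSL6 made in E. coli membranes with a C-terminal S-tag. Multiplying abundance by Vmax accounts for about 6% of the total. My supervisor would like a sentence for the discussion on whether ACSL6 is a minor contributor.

That percentage assumes the recombinant protein works as fast as the one in brain, and I cannot assume so. ACSL6 with a short C-terminal extension can remain measurably active while running about ten times slower than an N-terminally tagged version. My minor contributor could be the main one.

Multiplying by ten would only be another guess. The evidence is narrow and labs differ, so I need to test our own isoform. A matching literature value would settle nothing if that enzyme also carried a C-terminal tag.

I will request full-length ACSL6 with an N-terminal His tag and a stop directly after its last native residue. We should separately express that, untagged ACSL6, the old construct and empty vector. For each oleate series, I will keep conversion under 20%, subtract the empty-vector rate and divide by ACSL6 amount, summing the 70 and 140 kDa bands detected with one anti-ACSL6 antibody.

After fitting, the share is Vmax × tissue abundance / total tissue rate, under matched saturating conditions. The untagged Vmax takes precedence if the constructs disagree. The discussion sentence will have to wait.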